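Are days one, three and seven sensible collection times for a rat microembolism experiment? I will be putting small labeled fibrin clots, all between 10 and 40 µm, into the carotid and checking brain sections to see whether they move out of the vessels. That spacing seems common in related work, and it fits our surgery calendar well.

Probably not, because those times suit beads, or clots in mice. Rats can lose all detectable small fibrin clots, from parenchyma as well as vessels, within a day. The evidence is slim, so test your batch immediately after injection and at 1, 3, 6 and 24 hours, then collect while clots are still countable. Add a small, known quantity of differently colored polystyrene beads and exclude brains with few or none, so that failed delivery cannot pass for clearance. For movement across the wall over a week, study the beads themselves.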